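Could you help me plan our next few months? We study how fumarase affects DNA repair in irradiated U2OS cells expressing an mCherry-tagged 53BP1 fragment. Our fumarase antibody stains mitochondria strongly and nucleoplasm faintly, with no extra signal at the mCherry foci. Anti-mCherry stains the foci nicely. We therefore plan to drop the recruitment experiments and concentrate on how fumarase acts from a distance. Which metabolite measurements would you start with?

Hold off on that switch, because it rests on an unvalidated negative. An antibody can work elsewhere in a cell yet miss its target inside foci. Anti-mherry staining shows penetration but cannot reveal masked fumarase epitopes. How often this happens is unknown, so check directly.

1. Fuse GFP to fumarase lacking its mitochondrial targeting sequence, preserving the antibody's epitopes.
2. Express it with and without your marker. Irradiate and stain beside your ordinary samples, using the same fumarase antibody and a far-red secondary throughout.
3. Find foci by GFP. Calculate background-subtracted focus-to-nucleoplasm ratios for GFP and antibody.
4. Confirm that diffuse fusion stains, include dim cells, and expose endogenous samples separately.

If both signals rise at marker foci, your result supports no detectable enrichment, and prioritising metabolites is reasonable. If only GFP rises, recruitment is undetermined. Try other staining conditions and repeat the control, or tag the endogenous gene. If the fusion avoids the foci, the antibody remains unvalidated there. Fusion recruitment alone proves neither native recruitment nor binding.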